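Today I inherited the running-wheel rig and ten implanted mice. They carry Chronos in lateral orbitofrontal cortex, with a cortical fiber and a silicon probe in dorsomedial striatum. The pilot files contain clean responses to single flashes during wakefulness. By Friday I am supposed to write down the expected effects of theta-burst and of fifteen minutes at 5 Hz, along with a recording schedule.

If I dashed off "up after theta-burst, down after 5 Hz," I could be wrong by nearly the entire predicted effect. Those slice rules hold in certain awake circuits, but for this one my best prediction is no appreciable change from either. Flipping the signs would be no better.

I will add five minutes at 60 Hz, where I expect deep depression lasting through the session. That gives me no reason to expect the same from 50 Hz bursts: the long train delivers 18,000 pulses and theta-burst only 400, so dose and pattern both differ.

The evidence is slim and other groups get varying results, so I need to check this on our rig. I will schedule all three protocols and a test-pulse-only condition, each with half-hour recordings before and after. My estimate will be percent change in peak-to-peak amplitude minus the control's percent change, with a confidence interval based on mice. I will also log wheel speed and evoked spikes, since a smaller field potential need not mean weaker synapses.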